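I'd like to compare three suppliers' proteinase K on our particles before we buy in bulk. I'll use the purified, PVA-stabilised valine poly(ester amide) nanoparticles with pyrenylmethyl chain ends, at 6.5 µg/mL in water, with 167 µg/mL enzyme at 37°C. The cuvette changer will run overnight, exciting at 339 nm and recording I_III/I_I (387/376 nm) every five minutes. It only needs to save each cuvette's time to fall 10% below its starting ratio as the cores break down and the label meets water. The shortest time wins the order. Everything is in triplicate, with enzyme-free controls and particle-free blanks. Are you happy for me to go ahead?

Saving only a crossing time assumes that digestion will drive the ratio down by at least 10%. For free pyrene moving from a hydrophobic core into water, that is reasonable. Its first vibronic band is weak because of the molecule's symmetry and strengthens in polar surroundings. Your label, though, is substituted pyrene. Attaching the methylene group lowers that symmetry, so the first band is already strong and the ratio is generally much less sensitive to polarity.

The label may not end up in water, either. Cleavage releases hydrophobic pyrenyl fragments that can aggregate or associate with PVA or protein, and you have about 26 times as much enzyme as particle by mass. The ratio could therefore stay flat, or even rise, while the cores are being digested. Any fall might partly reflect the protein and additives in each supplier's formulation.

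Your controls handle other problems. Enzyme-free cuvettes will reveal bleaching and spontaneous hydrolysis, while particle-free blanks will reveal fluorescence from the enzyme preparations, which should be small with excitation at 339 nm. Neither shows how the label responds to digestion, and triplicates would simply reproduce a misleading response. You could come back to nine cuvettes with no crossing time and no traces to explain why.

I would hold the comparison until you have run one enzyme on these particles, saving full emission spectra throughout. Alongside it, follow breakdown independently in timed aliquots, for example by HPLC of released pyrenyl fragments, with the enzyme-free control treated the same way. If the ratio changes steadily with fragment release and comfortably exceeds the noise, set the direction and threshold from that curve and run the three suppliers, keeping the complete traces. If it barely moves or fails to track release, rank them by HPLC release rate instead. I would not place a bulk order on the 10% rule as it stands.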